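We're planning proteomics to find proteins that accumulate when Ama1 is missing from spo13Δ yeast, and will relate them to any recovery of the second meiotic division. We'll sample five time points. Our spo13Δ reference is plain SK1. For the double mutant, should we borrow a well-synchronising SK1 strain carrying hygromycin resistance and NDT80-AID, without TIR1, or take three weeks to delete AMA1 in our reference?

Borrowing brings in a second difference, a tagged transcription factor. Tags can reduce the amount of a protein, and even a reduction that ordinary cells shrug off may redirect a mutant. Everything downstream then gets attributed to the intended change.

The borrowed cells would often divide twice while your reference divided once. You would link that rescue, and the accompanying protein changes, to Ama1, although untagged double mutants still divide once.

Make the deletion yourself. Without induction or TIR1, this degron leaves about a tenth of the usual Ndt80, which has little effect on wild type but substantially rescues spo13Δ. Tagging the reference too would only tell you what Ama1 does when Ndt80 is scarce. Before using any borrowed material, blot for Ndt80 itself at matched stages and count divisions in both mutants, tagged and untagged. Assign changes to Ama1 alone only when they appear in the untagged pair.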